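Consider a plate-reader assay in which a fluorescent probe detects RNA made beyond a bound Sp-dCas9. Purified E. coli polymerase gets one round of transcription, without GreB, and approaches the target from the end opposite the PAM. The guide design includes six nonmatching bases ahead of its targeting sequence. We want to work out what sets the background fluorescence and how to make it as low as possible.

Delete the six unpaired bases first. With fully occupied templates, blank-corrected fluorescence is F = F₀ × p, where F₀ is the no-dCas9 signal and p is the probability of passage. Correct targeting does not fix p: the tail raises it for PAM-distal arrivals, though not detectably for PAM-proximal ones. A plain guide gives p ≈ 0.4. Adding a 5′ inverted repeat, the reverse complement of its first six or seven bases, gives p ≈ 0.1, likely by bridging the DNA bubble. These effects are established for one target, so measure F/F₀ for plain and repeat guides at yours and choose the lower.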